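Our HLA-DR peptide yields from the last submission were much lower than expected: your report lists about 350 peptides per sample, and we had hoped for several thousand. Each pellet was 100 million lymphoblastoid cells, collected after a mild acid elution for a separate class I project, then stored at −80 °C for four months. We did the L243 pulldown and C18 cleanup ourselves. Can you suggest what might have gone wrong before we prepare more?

The acid elution is our first suspect, particularly if it lasted more than a couple of minutes or the cells were frozen without neutralising. Brief treatment largely spares HLA-DR, but 20 minutes at about pH 3 can remove its surface epitopes even on ice, with the cells still viable. The effect on total peptide yield is less certain and needs testing. Four months at −80 °C should be harmless, and 100 million cells is normally ample.

To find the loss, process untreated and acid-treated pellets side by side, saving lysate, flow-through and post-elution beads for a DR western blot.

- If only the treated pellet gives few peptides, use untreated cells in future, or limit the acid to about a minute and neutralise immediately.
- If DR stays in the flow-through, capture is failing. Check antibody coupling, and use roughly 1 to 2 mg L243 on protein A beads overnight at 4 °C, with a mild detergent and protease inhibitors.
- If capture is good but both yields are low, suspect elution or cleanup. Wash away detergent, elute with 10% acetic acid, and recover peptides from C18 with about 30% acetonitrile in 0.1% TFA, using low-binding tubes. A spiked peptide standard will reveal cleanup losses.

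Before preparing more, check the existing list for nested sets of roughly 13 to 20 residues, which indicate real DR ligands at low recovery. If you kept the acid eluates, those same sets there would point towards stripping.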